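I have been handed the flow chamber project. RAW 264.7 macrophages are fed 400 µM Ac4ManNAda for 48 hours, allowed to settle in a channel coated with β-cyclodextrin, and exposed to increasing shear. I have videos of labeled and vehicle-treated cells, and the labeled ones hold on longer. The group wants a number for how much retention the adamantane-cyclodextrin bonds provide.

A macrophage labeled with adamantane is already activated before it touches cyclodextrin. At this dose I should expect more CD11b, stronger adhesion to ordinary dishes, and CD86 and F-actin near lipopolysaccharide (LPS) levels. Subtracting vehicle cells would credit that stickiness to host-guest bonds.

My priority is therefore to split one labeled batch among three channels: unmodified, cyclodextrin-coated, and cyclodextrin-coated but preblocked with amantadine. Vehicle cells also get an unmodified channel. From the fraction retained at a fixed shear, I will calculate two quantities.

Recognition = labeled cells on cyclodextrin − labeled cells on the unmodified surface.

Activation = labeled cells on the unmodified surface − vehicle cells on that surface.

Blocking should remove much of the first quantity, although reversible binding may leave some. I will also see whether pretreating cells with amantadine raises retention with dose.

Next I need to trace the response without cyclodextrin. I will compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM, since uptake is poor), Ac4ManNAc (400 µM), and LPS (100 ng/mL, 24 hours). CD11b, CD86, CD206 and phalloidin go through the cytometer, each reported as treated fluorescence divided by vehicle fluorescence. A partial response to the free tags, with none to the sugars, implicates adamantane.

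I won't call the cells M1 on that basis, since labeling should leave a Griess assay for nitric oxide negative. I will check this, challenge them afterward with LPS, and compare glucose uptake after one and 48 hours of labeling. I will also follow labeling and growth at 24 and 48 hours. If MTT falls, equal cell numbers and a death stain will distinguish slow proliferation from toxicity.

The evidence is limited to this line and the mechanism is unknown. Acetylation and endotoxin have not been excluded, so I need both the Ac4ManNAc arm and an endotoxin test.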